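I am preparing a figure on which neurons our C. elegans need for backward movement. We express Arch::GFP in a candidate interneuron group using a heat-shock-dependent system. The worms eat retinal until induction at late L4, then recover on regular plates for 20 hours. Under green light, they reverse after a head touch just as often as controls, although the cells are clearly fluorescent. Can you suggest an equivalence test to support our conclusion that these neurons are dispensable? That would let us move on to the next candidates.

Please hold off on that conclusion, because the neurons may never have been silenced. An equivalence test could show that the groups behave alike, but they would also behave alike if Arch were inactive.

Your worms stopped eating retinal before the protein appeared. The free supply seems to fall too low within about 6 hours, while heat-induced Arch requires about 12 hours for full effect. That schedule gives essentially no paralysis even in strains that light can otherwise stop. Fluorescence only tells you that the protein is there.

Here is the plan I recommend.

1. Make recovery plates with bacteria containing 500 µM all-trans-retinal.
2. Heat shock late L4 animals at 37°C for 30 minutes and let them recover in the dark at 20°C. Keep the main group on retinal throughout. This change matters most.
3. Carry along one group on your old schedule and another that never gets retinal. Also include a heat-shock Arch strain known to become paralyzed, as a check on the plates and light.
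4. Assay at 12–24 hours. If the touch assay requires regular plates, transfer at 24 hours instead, since bound retinal keeps Arch working for at least a day.
5. Set the 550 nm intensity by dividing power by illuminated area, and test a series reaching 11–16 mW/mm². Score reversals with the light on and off.
6. At 24 hours, give the old-schedule animals retinal for 3 hours and test them again. A newly appearing reversal defect would implicate missing cofactor in your first result.
7. If properly fed animals still reverse normally, seek direct evidence that these cells are inhibited. Then run the equivalence test with a margin chosen beforehand.

The timings come from limited behavioral evidence, and your expression system may be slower, so pilot a later time point too. Your original animals could have had weak silencing, but they cannot establish that the neurons are dispensable.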